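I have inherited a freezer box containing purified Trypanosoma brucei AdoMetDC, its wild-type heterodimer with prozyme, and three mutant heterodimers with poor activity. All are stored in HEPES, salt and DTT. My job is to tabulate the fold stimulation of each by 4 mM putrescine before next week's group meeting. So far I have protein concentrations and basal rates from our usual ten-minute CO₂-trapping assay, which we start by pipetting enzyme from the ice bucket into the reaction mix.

I need to change the order of addition. These proteins have been stored without putrescine, and its effect appears to build slowly even at millimolar levels. Ten minutes from first contact could miss much of the increase, and I might wrongly call a mutant unresponsive.

I will split each protein into substrate-free buffer with or without 4 mM putrescine and keep both tubes capped at 37°C for two hours. That reportedly gives maximal stimulation while leaving basal activity intact. Then I will add prewarmed labelled substrate, holding putrescine constant, seal with the trap, and acid-quench within the linear range. The ratio of blank-corrected rates goes in my table.

Two hours rests on a reported observation and is not a proven minimum, so I will first sample both arms at 0, 30, 60, 120 and 180 minutes. I want a plateau with putrescine and a steady control, and I will shorten the wait if the control fades. I should check the lone enzyme and the mutants, because the wild-type heterodimer responds too little to reveal a delay.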